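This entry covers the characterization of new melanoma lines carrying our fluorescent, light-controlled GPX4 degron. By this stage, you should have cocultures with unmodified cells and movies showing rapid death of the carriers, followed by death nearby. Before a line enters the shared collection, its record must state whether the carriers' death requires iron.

1. Treat with 100 µM 2,2′-bipyridyl (1:1000 from 100 mM in DMSO), alongside 0.1% DMSO. Permeability matters most. Deferoxamine penetrates poorly and can spare bystanders without saving carriers, despite hours of preloading.
2. Start roughly 30–60 minutes before illumination and do not wash out, so that chelation covers the whole response.
3. Include unlit bipyridyl wells to detect toxicity. Use less drug or shorter movies if needed.
4. Identify carriers beforehand, because their fluorescence is lost with GPX4.
5. Compare areas under percent-death curves for each population separately, since merged counts confuse blocked spread with rescue. Carrier protection supports an iron requirement.
6. Pretreat other wells with 3–5 µM ferrostatin-1 to corroborate ferroptosis, because bipyridyl is not specific to iron.
7. Confirm degradation during chelation to exclude a disabled trigger, and use a no-degron construct to gauge phototoxicity.
8. Run 100 µM deferoxamine in parallel to probe extracellular iron's role in spread. Evidence for the chelators' different effects is thin and varies among labs, so verify it for each line.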